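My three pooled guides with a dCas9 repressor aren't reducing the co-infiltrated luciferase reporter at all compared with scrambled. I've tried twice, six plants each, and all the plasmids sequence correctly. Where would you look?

I'd look first at timing and reporter dose. With co-infiltration, luciferase accumulates before much dCas9 is loaded with guide, and there are many reporter copies to block. These are the causes I'd work through, likeliest first:

- The reporter may be outrunning the repressor. Drop it to an OD600 of 0.02 to 0.05, keeping the repressor and guides at 0.3 to 0.5. Also try delivering it a day later.
- The guides may be poorly placed. Aim from about 200 bases upstream to just downstream of the transcription start, and check that each target and PAM is present in the reporter itself.
- The fusion may be poorly expressed despite its correct sequence. Check for full-length protein by western blot on day two or three, and include p19.
- The repressor may be too weak. SRDX fusions often give only modest repression, especially against strong promoters, so you may need another domain.

The quickest test is a reporter dilution series alongside a validated guide and reporter pair. If that pair responds, suspect your guides or promoter. If neither responds, check the protein. Activation with your guides and a dCas9 activator would confirm that they bind.

Put targeting and scrambled mixes on opposite halves of each leaf, and normalise to Renilla on the reporter T-DNA, making sure your guides don't also target its promoter. If repression stays absent, try an integrated reporter or endogenous gene.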